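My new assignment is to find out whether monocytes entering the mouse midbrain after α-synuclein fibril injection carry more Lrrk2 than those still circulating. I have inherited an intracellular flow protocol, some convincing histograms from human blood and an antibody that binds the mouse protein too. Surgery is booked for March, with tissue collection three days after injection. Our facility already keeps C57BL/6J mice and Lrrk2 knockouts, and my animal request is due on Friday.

Ordinarily I would compare wild types with knockouts, but their histograms could overlap completely. Cultured mouse macrophages carry only about 20 percent of the human LRRK2 level, and swapping antibodies cannot supply missing protein. I will therefore request JAX 012466 BAC transgenics, which overexpress normal mouse Lrrk2 from its own promoter and reach human-like levels in macrophages. Knockouts will accompany every run, and a few nontransgenic littermates will show whether native protein is detectable. My readout will be each population's transgenic median minus its knockout median, labeled as overexpression.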